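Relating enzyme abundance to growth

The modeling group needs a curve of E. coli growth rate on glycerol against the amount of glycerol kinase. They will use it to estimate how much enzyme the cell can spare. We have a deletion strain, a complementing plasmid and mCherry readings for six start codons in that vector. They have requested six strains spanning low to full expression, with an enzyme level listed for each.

1. Build the ladder by randomizing the kinase's own start codon, using a primer with N at all three positions. The mCherry values may be severalfold wrong for the kinase, even in this vector, and even the common starts can swap order. Using them would distort the curve and the estimate of spare capacity.
2. Sequence the pool for even base representation, since skewed pools hide variants. Look for nearby in-frame starts too, because they may prevent low expression.
3. Recover about 100 colonies on glucose, so that weak variants survive. This gives a 99% chance of including a level that any of three codons supplies.
4. Screen growth on glycerol beside the parent, and keep clones across the range. Sequence, rebuild and retest them to tie each phenotype to its codon.
5. Quantify kinase protein in each over a wide dilution series, because its level cannot be predicted. Give the modelers these measured values.
6. Use the deletion strain as zero. A codon that silences mCherry may still make substantial kinase.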